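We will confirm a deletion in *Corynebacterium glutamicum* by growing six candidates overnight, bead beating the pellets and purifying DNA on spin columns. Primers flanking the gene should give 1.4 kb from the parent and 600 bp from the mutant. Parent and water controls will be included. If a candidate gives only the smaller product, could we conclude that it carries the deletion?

The proposal opens a tough cell by force, which also breaks long molecules. When length matters, that can defeat the experiment: physical lysis of this organism leaves 2–8 kb fragments. Work needing about 20 kb calls for detergents with Zymolyase, a yeast-lysing mixture whose protease may help breach the bacterial envelope.

Here the longest product is 1.4 kb. Sheared DNA will contain abundant intact templates for both alleles, so breakage will not hide the parental band. Provided that the controls behave, a lone 600 bp product supports the deletion. I recommend bead beating, column purification and PCR exactly as proposed.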